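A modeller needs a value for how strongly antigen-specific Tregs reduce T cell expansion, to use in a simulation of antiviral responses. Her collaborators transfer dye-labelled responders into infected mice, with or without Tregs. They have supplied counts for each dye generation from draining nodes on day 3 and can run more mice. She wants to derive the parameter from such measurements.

For responders, node count = arrivals + cells added by division − deaths − departures. Tregs reduce division but apparently reduce departures too, so the count can rise under suppression. Since emigrants have mostly divided, retaining them also makes the node's profile dimmer.

Summing absolute counts over node, spleen and infected tissue cancels movement among those sites. Fit the parameter to those counts and their dye profiles on consecutive days, initially days 3 to 5, checking that apoptosis is unchanged. Other organs go uncounted and retention is only inferred, so check the estimate with egress blocked by FTY720.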